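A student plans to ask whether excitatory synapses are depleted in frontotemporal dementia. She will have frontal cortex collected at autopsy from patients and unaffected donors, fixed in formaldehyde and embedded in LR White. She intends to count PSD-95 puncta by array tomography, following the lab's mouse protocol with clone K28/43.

**What would her counts suggest, and why would that mislead?**

They would suggest that both groups had almost no excitatory synapses. K28/43 gives no specific signal in autopsy cortex, although it labels identically processed mouse and surgical cortex. Nobody knows why.

**How can she tell failed staining from real loss?**

She should stain serial 70 nm sections of donor cortex and proven mouse tissue together, using her clone, an independent PSD-95 antibody and anti-synapsin. Ignoring nuclei and lipofuscin, she looks for puncta that adjoin synapsin and usually cross at least two sections. Agreement in both tissues would clear her clone. If only the independent antibody finds donor synapses, her clone has failed. If neither does, she must examine preservation and processing before claiming loss.

**What should she do if hers alone fails?**

She should screen its siblings on her donor blocks. K28/37, K28/74 and K28/77 work in autopsy cortex, with no established winner. She should choose one that passes and use it for patients and controls alike.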